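# Placing guides for targeted m6A removal

With inactive Cas13a joined by a short linker to the isolated ALKBH5 catalytic domain, guides covering an m6A can lower its methylation where guides beside it fail. Offsetting the guide to leave the site single-stranded, as ALKBH5 prefers, can therefore give no editing.

The loss of methylation requires catalysis, so covering the base is not enough by itself. Flanking guides may fail because the isolated domain has little nonspecific grip on RNA, or simply because they bind their targets poorly.

The pattern holds at SOX2 A1398 in human embryonic stem cells, using dLwaCas13a fused to ALKBH5 residues 66–292, and has indirect support on other transcripts. Even a 3-nt gap can fail, though evidence for so sharp a cutoff is thin. A tethered enzyme's reach depends on the construct's geometry, so a different Cas13 or full-length ALKBH5 may change it.

## Procedure

1. Design spacers that cover the methylated adenosine. The best position within the spacer isn't established, so compare two. A reasonable first try is a 28-nt spacer complementary to positions −14 to +13, with the adenosine at 0.

2. Use a cytoplasmic editor to study YTHDF2-mediated decay. Nuclear and cytoplasmic versions can demethylate the same site while only the cytoplasmic one raises the target's abundance. The nuclear version can instead shift the mRNA towards the nucleus and lower protein levels.

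3. Express the editor and measure the site. A workable recipe is 48 hours of doxycycline induction followed by SELECT, an elongation and ligation qPCR assay. After normalising to the target transcript's abundance, more product means less methylation, but the percentage increase is not the fraction of m6A removed. Do not assume complete removal.

4. Compare with uninduced cells, a non-targeting guide, and your chosen guide paired with the inactive H204A fusion. If H204A gives the same change, do not attribute it to demethylation.

## Adapting to another editor

Before making stable lines with a similar but untested construct, compare two overlapping guides and one 3–10 nt away on each side in pooled cells, using the assay and controls above. Keep whichever works best. If flanking guides work, assay neighbouring m6A sites too. Before claiming a narrow window, confirm by RIP-qPCR that the failed guides bind.

Offset guides remain right for editors already validated with them, such as full-length ALKBH5 fused to dCas13b in its tested setting. For Cas13 knockdown or imaging, choose guides by accessibility and specificity. For the short-linker Cas13a editor with the isolated catalytic domain, cover the methylated adenosine.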